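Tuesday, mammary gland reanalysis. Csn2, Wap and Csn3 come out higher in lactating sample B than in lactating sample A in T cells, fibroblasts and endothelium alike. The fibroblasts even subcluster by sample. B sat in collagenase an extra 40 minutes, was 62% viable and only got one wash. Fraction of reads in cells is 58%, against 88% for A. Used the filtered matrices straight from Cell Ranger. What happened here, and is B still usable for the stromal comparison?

This is almost certainly ambient milk RNA. The longer digest killed alveolar cells, one wash left their transcripts in suspension, and every droplet in B picked some up. That explains both the milk genes across unrelated lineages and the 58% reads in cells. The filtered matrices only exclude empty droplets, so the contamination is still in my counts.

B is probably usable. I'll run SoupX on each sample separately, using the raw and filtered matrices plus cluster labels. If the automatic estimate leaves milk genes in T cells, I'll estimate contamination from Csn2, Wap and Csn3 in nonepithelial cells. CellBender is the fallback. Then I'll remove doublets and high-mitochondrial cells, exclude milk genes from the variable features, and recluster the fibroblasts.

If they mix, ambient RNA explains the split. If they still separate on Fos, Jun, Atf3 and Hspa1a, that's digestion stress, which SoupX won't fix, so I'll exclude those too and use Harmony if needed to match subtypes.

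I can compare which stromal populations are present, but proportions and expression differences remain confounded with the prep. Any gene higher in B gets checked against its empty-droplet profile, and anything important needs fresh replicates. Next prep, I'll match digestion times, wash two or three times, and remove dead cells if viability is below 80%.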